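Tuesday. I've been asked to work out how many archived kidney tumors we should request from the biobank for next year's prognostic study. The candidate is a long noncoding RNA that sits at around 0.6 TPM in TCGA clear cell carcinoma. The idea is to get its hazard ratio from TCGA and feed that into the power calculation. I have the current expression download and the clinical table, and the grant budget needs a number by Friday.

The budget hangs on that hazard ratio. Required deaths scale with 1/(ln HR)², so halving the log effect quadruples them. And at 0.6 TPM, the estimate may depend on who counted the reads. Standard quantifications of so faint a gene can correlate at just 0.4 or so. That isn't established for most genes, so I need to check ours.

I'll declare STAR primary before opening the outcomes, then pull both STAR and legacy RSEM from Xena, without logging either again. I'll keep primary tumors from patients in both, matching aliquots where I can, and get Spearman, Pearson and the share staying on the same side of the median. Next I'll scale each to z = (x − mean)/SD and run Cox models with identical patients and covariates.

Both hazard ratios go in the grant, with intervals, agreement and the sample size each implies. If they tell different stories, STAR stays primary and I flag the number as processing-sensitive. Choosing whichever makes the study cheaper could leave us badly underpowered.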